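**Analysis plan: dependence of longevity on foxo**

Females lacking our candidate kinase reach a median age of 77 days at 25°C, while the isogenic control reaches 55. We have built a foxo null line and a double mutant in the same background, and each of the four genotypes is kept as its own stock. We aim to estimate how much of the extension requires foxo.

The interaction will be fitted only on verified clean stocks. Symptomless Nora virus is common, and an infected control can create an apparent 30–60% extension despite isogenicity. A 55-day median does not exclude this.

We will screen aged flies of all four genotypes by RT-qPCR. Any positive result means treating embryos of every line with 3% bleach for three minutes, rinsing, and rearing on fresh food without feces from untested flies. Because reinfection occurs, descendants and each aged cohort will be retested. If cleaning erases the extension, there is no foxo dependence to estimate.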